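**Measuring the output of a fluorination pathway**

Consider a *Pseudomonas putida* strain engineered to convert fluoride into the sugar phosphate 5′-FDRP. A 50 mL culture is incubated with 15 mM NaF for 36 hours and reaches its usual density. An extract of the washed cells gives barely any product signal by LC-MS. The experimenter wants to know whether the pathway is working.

Nearly empty extracts can arise because 5′-FDRP leaves fluoride-fed cells and builds up in the medium. Its charge suggests that it should stay inside, but that reasoning requires intact membranes, and fluoride can damage them while the culture grows normally. Whether the product leaks or is exported remains unsettled.

Analyze the supernatant before judging the pathway, using submicromolar standards. Add the amounts in medium, wash, and pellet, each corrected for recovery. Assess membranes directly with propidium iodide, comparing NaF cultures against equimolar NaCl and untreated controls.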